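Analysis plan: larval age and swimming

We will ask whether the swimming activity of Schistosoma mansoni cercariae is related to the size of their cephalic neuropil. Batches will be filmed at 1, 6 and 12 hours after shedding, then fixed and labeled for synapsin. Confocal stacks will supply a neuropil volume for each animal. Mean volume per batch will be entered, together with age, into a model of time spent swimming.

The model is meaningful only if the labeled volume represents the neuropil. Proteinase K treatment, a routine way to permeabilize whole mounts, impairs synapsin staining in fixed cercariae. Dim tissue can fall below a segmentation threshold and be scored as a smaller brain, distorting any relationship with swimming. All specimens contributing volumes will therefore be prepared without digestion or post-fixation.

1. Immediately after filming, each batch will be fixed for 2 hours in artificial pond water with formaldehyde at 4% final concentration.
2. Animals will spend 20 minutes in PBS containing 1% SDS.
3. They will be rinsed, blocked, labeled with the Drosophila synapsin monoclonal and washed.
4. Peroxidase-conjugated secondary will be applied at 1:100 for 2 hours at room temperature. A 2-hour wash will precede development in fluorescein tyramide at 1:50, chosen for its better signal-to-noise compared with Alexa Fluor secondaries.
5. Development time, microscope settings and segmentation rules will be held constant across ages.
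6. A reader unaware of age will confirm that the neuropil, cords and commissures are labeled. Weak staining throughout a run will prompt a check of the antibody and detection reagents before volumes are extracted.
7. Volumes will be averaged within batches, and swimming time will be regressed on mean volume and age, with the batch as the unit of analysis.

We adopt this preparation as a workable one, without claiming that it is optimal. Loss of epitopes to the enzyme is the probable reason that digested animals stain poorly, although the associated SDS or post-fixation remains a possible cause. Our preparation works regardless.

Tubulin images from digested animals will not serve as substitutes. Their nerves are often unlabeled even when the protonephridia are clear, so visible flame cells cannot certify a neural stain. Only volumes from undigested animals will enter the model.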